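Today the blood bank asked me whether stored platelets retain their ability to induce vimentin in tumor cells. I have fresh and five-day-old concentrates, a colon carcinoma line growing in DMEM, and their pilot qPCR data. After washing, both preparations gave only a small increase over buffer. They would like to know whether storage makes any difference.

Two small responses tell me little if the assay is holding both down. The 1.8 mM calcium in DMEM could do that, probably by permitting activation while the platelets are still in suspension. That explanation has not been shown directly, and evidence for the remedy is sparse, so I need a comparison with and without chelator.

My first job is finding the EGTA window with fresh platelets. I expect it near 2 mM, roughly equimolar with calcium, and I risk losing nearly all induction beyond 3 mM. Dropping serum or adding more platelets can wait. Thrombin would hide whether stored platelets still respond to tumor cells.

At the bench, I will suspend washed platelets in PBS, 1% BSA and 0.2% disodium citrate at 2–4 × 10⁸/mL and leave them at room temperature. Confluent 24-well cultures receive 220 µL of new medium. Just before adding platelets to 2 × 10⁷/mL, I will pipette in EGTA to 0, 1, 1.5, 2, 2.5 or 3.5 mM. Multiplying the target by the final volume and dividing by the stock strength gives the addition: 2 mM × 240 µL ÷ 100 mM = 4.8 µL.

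Every concentration also needs buffer wells and 20 ng/mL TGF-β wells. After 18–20 hours I will rinse and isolate RNA. Any dose that shifts either control or loosens cells is out, and the best inducer among the rest wins. If all responses remain small, I will check whether basal vimentin is already high. Unchanged E-cadherin would not worry me.

Only then will I compare storage ages, including cells pretreated for 30 minutes with 5 µM SB431542 to test for TGF-β signaling. Blots require two extra volumes of medium at 24 hours and lysis on day three. My report should say that the dose is specific to this medium and could distort aggregation or junction measurements.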